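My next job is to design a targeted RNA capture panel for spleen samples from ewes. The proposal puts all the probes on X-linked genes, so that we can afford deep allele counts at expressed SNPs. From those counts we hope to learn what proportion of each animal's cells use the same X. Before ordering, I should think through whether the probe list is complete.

An X-only panel would hide any imbalance that extends to other chromosomes, and I would mistake it for skewed inactivation. Such imbalance occurs in a few public bulk RNA-seq samples, sheep included, so it deserves a check in capture data too. I need probes across the two autosomes most similar to the X in size. Each ewe then gets three folded allelic estimates, where 0.5 means balance, all from the same pipeline. Taking 0.60 as my working limit, I'll withhold any sample that reaches it on either autosome. The extra probes go on the order.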